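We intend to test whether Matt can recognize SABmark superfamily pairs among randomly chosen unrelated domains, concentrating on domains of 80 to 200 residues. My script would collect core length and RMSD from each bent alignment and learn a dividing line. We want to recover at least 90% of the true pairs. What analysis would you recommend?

Add a rigid refit before learning the line. On these domains, even Matt's penalized bending substantially improves the fit of decoys, so the RMSD you intend to collect gives poorer separation than a rigid one.

Keep each core's N residue pairings, ignore how its fragments were moved, and superpose all the paired Cα atoms together using the original structures. With the resulting RMSD, call a pair homologous when RMSD − mN falls below t. Among the values of m and t that meet your 90% target, use those that reject the most random pairs.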